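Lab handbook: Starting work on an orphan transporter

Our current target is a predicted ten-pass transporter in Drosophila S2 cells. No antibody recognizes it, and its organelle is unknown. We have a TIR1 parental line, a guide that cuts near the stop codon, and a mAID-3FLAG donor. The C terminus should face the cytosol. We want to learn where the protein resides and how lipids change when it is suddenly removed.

1. Make a second knock-in carrying only 3FLAG, with the same parent, guide, arms, linker and untranslated region. A degron can misplace most of a transporter while cells grow normally, presumably because a little still arrives.
2. Assign the organelle from this small-tag line. Co-stain with markers across the cell cycle, since residence may be brief.
3. Image untreated degron cells alongside, including endoplasmic reticulum and Golgi markers. Per cell, divide background-subtracted signal in each marker mask by total signal. Differences exceeding clonal variation suggest misrouting.
4. Blot both lines together, because shifted proportions of full-length and shorter forms suggest altered processing.
5. If they disagree, provisionally trust 3FLAG and test another tag position, since small tags can also interfere.
6. Deplete with a misplaced fusion only if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Confirm by RNA interference.
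7. Include untreated degron cells and auxin-treated parents in lipid measurements, because either tag or auxin could alter lipids.

This precaution rests on one parasite protein, so step 3 tells you whether it applies to yours.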